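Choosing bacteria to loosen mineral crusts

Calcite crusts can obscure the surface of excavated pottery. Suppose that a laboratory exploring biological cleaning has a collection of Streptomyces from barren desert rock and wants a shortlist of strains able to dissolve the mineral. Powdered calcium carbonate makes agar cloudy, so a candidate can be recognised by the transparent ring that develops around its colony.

Most people would first add glucose to every plate to encourage acid production. Yet in cave Streptomyces, glucose aids clearing on dilute nutrient agar while it can conceal most dissolvers on minimal medium. Strains from other carbon-poor habitats might behave similarly, though this needs checking. Use sugar-free minimal agar with 2 g/l CaCO₃ as the main plate, and pair it with the same agar plus 5 g/l glucose. Grow every strain on both for four weeks at 28°C beside uninoculated controls. Shortlist strains that clear either, and compare the pairs to see which way glucose acts.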